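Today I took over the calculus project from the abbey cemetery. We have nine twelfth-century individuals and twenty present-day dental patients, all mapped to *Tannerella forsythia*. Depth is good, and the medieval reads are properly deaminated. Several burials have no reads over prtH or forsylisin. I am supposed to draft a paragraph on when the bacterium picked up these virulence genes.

Before writing, I need to know whether those burials contain *T. forsythia* at all. Ancient calculus often holds *Candidatus* Tannerella abscondita, a sister species that maps to it and lacks both genes. Depth and deamination would look fine either way, and the gaps alone cannot identify it.

I will assemble and bin each individual separately, keeping genomes at least 50% complete with contamination under 10%. Then I will add ancient, modern, and isolate genomes spanning the genus and cluster at 95% average nucleotide identity. Trees from universal and species-derived markers should support the clusters regardless of genome quality.

With species established, I can map competitively, note mixed mouths, and compare SNPs and consistently annotated genes within each species. Burials that fail to assemble keep provisional names. Forsylisin often goes missing from assemblies, so I will score it from reads too.

If the medieval contrast disappears, my paragraph will say that we sampled two species. It will not call the sister harmless, since lacking these genes does not show that.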